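A physiologist would naturally assume that pentobarbital is pentobarbital. Yet arteries from rats euthanised with one brand can lose nearly all their calcium response to flow, while another brand spares it, possibly because the additives differ. The tissue passes its routine viability test either way. So a product can decide a result while the customary control, which asks an easier question, shows nothing.

Now let's move to a veterinary laboratory.

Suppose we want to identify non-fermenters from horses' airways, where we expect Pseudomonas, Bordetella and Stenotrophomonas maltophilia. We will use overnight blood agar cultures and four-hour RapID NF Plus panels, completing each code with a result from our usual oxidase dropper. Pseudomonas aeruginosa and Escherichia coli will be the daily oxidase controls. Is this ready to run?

Again we are trusting one brand on the strength of an undemanding test. The dropper corresponds to the anaesthetic, and the two control strains to the viability check. The sensitive case, which you could only know from experience, is S. maltophilia. Its oxidase reading can vary between products, for reasons not established, and a positive alone can make MicroScan call it another non-fermenter. With RapID that is only a suspicion, but we could be missing cases.

So add one afternoon's work. Run our dropper and a competitor's product on the controls and ten confirmed S. maltophilia, from the same plates. Code any disagreement both ways, which will tell us whether RapID is affected. Adopt the product that reads this species negative without missing the positive control, and confirm doubtful positives with a different product before recalculating the identification.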